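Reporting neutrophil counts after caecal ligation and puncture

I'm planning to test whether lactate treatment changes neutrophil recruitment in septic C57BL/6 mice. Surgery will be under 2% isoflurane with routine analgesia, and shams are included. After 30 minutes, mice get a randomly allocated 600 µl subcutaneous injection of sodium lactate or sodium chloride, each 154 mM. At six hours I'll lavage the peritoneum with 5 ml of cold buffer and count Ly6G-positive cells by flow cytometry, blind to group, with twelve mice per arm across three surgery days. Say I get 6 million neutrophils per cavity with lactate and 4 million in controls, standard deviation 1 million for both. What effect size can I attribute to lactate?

The injection is a sizeable salt and fluid load: 600 µl at 154 mM delivers about 92 µmol of sodium, or roughly 3.7 mmol/kg in a 25 g mouse. Since sodium, osmolarity and fluid resuscitation can all influence inflammation, it is worth asking whether they could produce your difference. They would have to differ between the arms, and here they don't. Both salts give one sodium ion and one anion, so both solutions are near isotonic, at a nominal 308 mOsm/l, and every mouse receives the same volume and sodium dose. Your comparison isolates the effect of giving lactate in place of chloride.

You can therefore attribute to lactate treatment **an increase of 2 million neutrophils per cavity, or 50% above the saline controls**. With a pooled standard deviation of 1 million, Cohen's d is 2.0, a large effect.

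With twelve mice per arm, the standard error of the difference is 1 million × √(2/12), or 0.41 million. That gives t = 4.9 on 22 degrees of freedom, p < 0.001, and a 95% confidence interval of about 1.15 to 2.85 million cells. Including surgery day as a blocking factor in the final analysis may tighten that interval.

You could report: "Sodium lactate increased peritoneal neutrophil numbers six hours after caecal ligation and puncture by 2.0 million cells (95% CI 1.2 to 2.8 million) compared with equimolar sodium chloride."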